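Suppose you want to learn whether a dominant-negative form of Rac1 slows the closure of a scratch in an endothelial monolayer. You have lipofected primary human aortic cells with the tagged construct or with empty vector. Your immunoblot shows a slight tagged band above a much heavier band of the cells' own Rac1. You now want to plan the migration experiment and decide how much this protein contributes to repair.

First raise expression, because a scarce dominant negative can leave migration unchanged. Piling on plasmid is unreliable, since DNA sensing through TBK1/IKKε apparently restrains the transgene. Lipofect only 2.5 µg per million cells in complete medium, adding the kinase inhibitor MRT67307 at 5 µM immediately beforehand. When you rinse off the complexes at four hours, replenish the drug, or you lose the benefit. Remove it at 24 hours and scratch at 48, treating vector controls identically. Expect about four- to fivefold more protein, but count expressing cells, because blots cannot tell you that fraction.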